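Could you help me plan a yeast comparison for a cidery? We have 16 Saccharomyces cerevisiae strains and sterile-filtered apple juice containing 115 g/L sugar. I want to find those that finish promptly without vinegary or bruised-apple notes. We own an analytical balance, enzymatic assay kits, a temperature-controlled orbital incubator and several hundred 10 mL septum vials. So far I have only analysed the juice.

Weight-loss curves arise because yeast turns sugar into ethanol and CO2, and the gas escapes through a vent. That vent can also admit oxygen, which is probably why shaking such small vessels makes replicates less alike.

Start with 5 mL per vial, unshaken, the most repeatable arrangement tested for grape must. Agitating that volume tends to reduce acetic acid, which could flatter a vinegary strain. Agitating just 3 mL raises both acetic acid and acetaldehyde, your bruised-apple compound, far beyond wine concentrations. Either fill can reproduce the average CO2 curve of a bigger shaken vessel, so a normal curve is no reassurance.

The evidence is narrow, laboratories disagree, and apple juice may behave differently. Begin with about four strains, six replicates each, in every arrangement you are considering:

1. Inoculate at 2 × 10⁶ viable cells/mL, cap tightly, insert a 26G needle and hold at 24 °C.
2. Weigh two or three times a day. Divide the loss by juice volume to get g/L, and smooth with loess at span 0.45.
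3. Multiply sugar by 0.482 for theoretical CO2, here 55.4 g/L. Lag is the time to 2 g/L. Report the times to 35%, 50% and 80% of the theoretical amount, subtracting lag from each.
4. Verify that sugar is under 1.5 g/L before comparing end products.
5. For every trait, compute the coefficient of variation (100 × standard deviation / mean) within each strain, then average over strains. Total these separately for kinetics and metabolites, and favour the lowest totals. For total CO2 loss, aim below about 3%.
6. Use wine as a rough guide, with 20–80 mg/L acetaldehyde and 0.2–0.6 g/L acetic acid. If both run high across strains, suspect too much air.

Then take all 16 strains through steps 1 to 4 in the winning arrangement.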